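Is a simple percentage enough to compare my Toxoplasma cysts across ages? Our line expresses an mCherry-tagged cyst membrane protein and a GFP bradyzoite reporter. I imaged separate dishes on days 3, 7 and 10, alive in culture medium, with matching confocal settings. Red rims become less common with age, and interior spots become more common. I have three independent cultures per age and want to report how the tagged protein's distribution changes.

Yes. Rim loss can mislead when fixed cysts are stained in detergent-containing buffers, because even dilute saponin can extract a membrane protein more readily from mature cysts than from young ones. Your cysts were alive in medium and never met detergent, so that explanation does not apply and you need no permeabilization controls.

For each culture, divide the number of GFP-positive cysts with a red rim by all GFP-positive cysts imaged. Plot those fractions against age, treating cultures as replicates, and report the change in the tagged protein's distribution.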